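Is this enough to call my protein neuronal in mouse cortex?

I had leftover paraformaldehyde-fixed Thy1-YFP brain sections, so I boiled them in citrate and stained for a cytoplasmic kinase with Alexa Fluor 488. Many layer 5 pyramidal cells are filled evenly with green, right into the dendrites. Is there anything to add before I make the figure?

Those cells express YFP, which could explain the entire picture, even filling included. In larval fish retina, YFP can tolerate both lithium borohydride and the citrate boil that silences GFP. Findings elsewhere are mixed, and mouse brain needs its own test. Using your figure's settings, image an unstained section before and after boiling, beside a boiled non-transgenic littermate. Unless YFP sinks to that baseline, switch the kinase to Alexa Fluor 647. Claim expression in those neurons only if the far-red label is present and is lost in Thy1-YFP sections without primary.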